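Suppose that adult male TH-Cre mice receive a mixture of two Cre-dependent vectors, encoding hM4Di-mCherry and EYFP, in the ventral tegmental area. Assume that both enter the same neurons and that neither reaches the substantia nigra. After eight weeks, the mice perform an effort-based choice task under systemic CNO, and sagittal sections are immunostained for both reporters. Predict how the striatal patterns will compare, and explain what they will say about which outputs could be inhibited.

Model answer: Stray transduction of nigral neurons would ordinarily complicate any dorsal labeling, but the question excludes it.

Only one of these reporters is built into a functional protein. Being made in the same cell doesn't send two proteins to the same places: a soluble one spreads through the cytoplasm, while a membrane protein depends on delivery and retention. Parts of a cell may hold too little of the latter to be seen, although their activity is still governed by the cell body.

EYFP therefore approximates the axonal tree, and mCherry locates hM4Di within it. Since CNO acts in the midbrain, an axon showing only EYFP can lose output too. Reading mCherry as the tree would exaggerate specificity and invite an unsupported claim that accumbens projections explain any change in effort.

The likely result is mainly ventral mCherry within a broader EYFP field. The fusion can label less striatum than unfused mCherry even after immunostaining, probably through different trafficking, and free EYFP should behave much like free mCherry. The size of the gap can't be predicted. Weak dorsal mCherry means little detectable receptor, and doesn't show that few dorsal projections were exposed.

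The investigator should verify cell-body overlap, compare the reporters in the same sections, and count the entire EYFP territory as possibly inhibited. Whether dorsal output actually falls must be tested by measuring dopamine release there with and without CNO.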